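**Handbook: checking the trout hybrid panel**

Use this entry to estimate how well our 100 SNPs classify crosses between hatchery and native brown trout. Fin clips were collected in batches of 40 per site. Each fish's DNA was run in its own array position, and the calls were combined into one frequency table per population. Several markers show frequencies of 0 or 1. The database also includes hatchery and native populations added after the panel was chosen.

Simulate directly from the tabulated frequencies. Extra adjustment is needed when frequencies are inferred from the array signal of physically mixed DNA, where noise and possibly missed rare alleles can inflate Fst. Here every fish has its own genotype, so the frequencies are allele counts and that source of error is absent.

1. Apply the usual call-rate and cluster checks, because poor calls distort counts.

2. Keep the observed frequencies, including 0 and 1. They carry ordinary sampling uncertainty, but there is no pooling bias to offset by moving the populations toward each other.

3. Use the later populations as simulation parents. Markers tend to look best in the samples used to select them, however those samples were typed.

4. Generate pure fish, F1s, F2s and backcrosses by drawing alleles from the parental frequencies and applying Mendelian inheritance. This supplies test animals of known ancestry.

5. Classify them with the settings used for field samples, and report success for each class, since an overall average can conceal poor detection of backcrosses.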